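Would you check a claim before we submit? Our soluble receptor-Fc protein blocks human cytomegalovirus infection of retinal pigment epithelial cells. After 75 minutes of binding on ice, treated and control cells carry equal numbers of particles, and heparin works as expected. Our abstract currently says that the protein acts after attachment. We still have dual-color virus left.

Hold that claim. Ice may reveal only initial tethering, so your protein could still halve retention at 37°C. Evidence for this is limited, so test it directly.

Alongside the cold assay, add treated and control virus to cells at 37°C for 20 minutes. Replace with medium containing the same treatment and fix 100 minutes later. Count all particles per cell without stripping, and separately score the fraction of capsids lacking envelope signal.

Fewer particles suggest impaired stable attachment. Claim a penetration block alone only if totals hold and that fraction falls.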